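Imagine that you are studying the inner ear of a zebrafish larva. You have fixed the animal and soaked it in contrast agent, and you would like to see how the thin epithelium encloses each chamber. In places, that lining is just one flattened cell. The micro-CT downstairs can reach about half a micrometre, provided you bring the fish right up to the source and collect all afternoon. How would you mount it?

Most of you will say to hold it still, wait, and let the computer remove any drift. But think about what else reaches that fish. Radiant heat arrives all afternoon, and a delicate lining can warp as you image it. Shifting the pictures back into line will never restore its shape.

Borrow the idea of an emergency blanket, and use reflective Mylar. Place the larva in freshly melted cocoa butter in a straw about four millimetres wide, let it harden, and wind a few layers of film snugly around it. Heat is reflected, while nearly all the X-rays get through. Keep the fastening out of the picture and check a full rotation. Let everything settle, then take the same view twice, minutes apart. If the fish moves, increase the wrapping or the distance.

This advice rests on limited observation, so test a spare fish, with the film first and without it second.

And will all those fat crystals clutter the image? In ordinary absorption imaging, cocoa butter looks smooth even at half a micrometre, so begin with a threshold. With strongly phase-sensitive imaging, inspect the background before assuming that.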